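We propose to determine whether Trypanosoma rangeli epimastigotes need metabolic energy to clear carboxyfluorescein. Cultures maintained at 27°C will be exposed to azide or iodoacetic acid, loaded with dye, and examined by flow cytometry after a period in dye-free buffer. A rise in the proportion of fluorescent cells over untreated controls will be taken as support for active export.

The primary analysis will use incubations at 37°C. In Y strain epimastigotes of T. cruzi, these two compounds shift around a third to a half of cells into the retaining gate at 37°C, but few at 27°C. Relying on the culture temperature alone could therefore make active export look like passive leakage. Because the benefit has not been established in T. rangeli, a simultaneous 27°C arm will test whether it carries over.

Cells will spend 60 minutes in glucose-free PBS with 40 mM azide, 1 mM iodoacetic acid or no inhibitor. They will then receive 5 µM carboxyfluorescein diacetate for 30 minutes, followed by 30 minutes of efflux, still in PBS. All three stages will take place at the arm's temperature.

Dead cells will be stained and excluded, and a reading at the end of loading will identify differences in starting fluorescence. Each effect will be calculated as the treated percentage in the gate minus the control percentage at the same temperature. A clear increase in live, comparably loaded cells at 37°C will count as evidence of energy-dependent export, even if the 27°C increase is slight.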